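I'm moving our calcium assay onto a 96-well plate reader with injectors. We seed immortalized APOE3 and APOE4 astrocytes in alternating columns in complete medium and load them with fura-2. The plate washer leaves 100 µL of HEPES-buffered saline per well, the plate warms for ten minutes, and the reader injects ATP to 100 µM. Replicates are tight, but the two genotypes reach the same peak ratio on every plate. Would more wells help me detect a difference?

Matching peaks can arise as soon as the washer takes away the serum. APOE3 responses grow to APOE4 size within 2-5 minutes, so a difference of around 2.5-fold may be gone before your plate has warmed. Extra wells cannot recover it.

Wash into phenol-red-free, HEPES-buffered DMEM containing 10% FBS at pH 7.4, and allow 20-30 minutes before reading at 37°C. Fill the injector with ATP in that same medium. Serum adds fluorescence, so subtract matched dye-free wells at each wavelength before calculating F340/F380 and its rise above baseline.

On each plate, assign separate wells of both genotypes to five minutes in saline, and others to saline followed by five minutes back in serum. Stagger the exchanges to match the reading order. Run three or more passages with one FBS lot, test for an interaction between genotype and medium, then try another lot.

Support for this effect comes from only one pair of lines. You will know it applies to yours if saline reversibly raises APOE3 peaks and leaves APOE4 peaks about the same.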